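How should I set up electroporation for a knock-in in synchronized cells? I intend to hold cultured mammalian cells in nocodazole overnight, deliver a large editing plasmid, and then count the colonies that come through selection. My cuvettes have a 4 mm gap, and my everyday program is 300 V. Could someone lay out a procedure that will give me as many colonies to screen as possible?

Start at about 83% of your everyday voltage, which for you is 250 V. There is a mouse embryonic fibroblast line in which 300 V with a large plasmid kills most cells that have spent the night in nocodazole, although most untreated cells tolerate it with clean, concentrated DNA. At 250 V, more than 80% survive following 15 hours in the drug, and transfection remains efficient. A program that suits your ordinary cultures could therefore leave you little to select.

These amounts are for those fibroblasts, so other cells may need their own drug dose and timing.

1. Treat with 700 ng/ml nocodazole for 15 hours. In that line, 18 hours reduces viability, and either 12 or 18 hours leaves fewer survivors after selection.
2. Prepare ethanol-washed plasmid at 2 µg/µl.
3. Save the medium, detach the remaining cells, and combine the two. Mitotic cells round up and come loose, so aspirating would discard cells you want.
4. Suspend each sample in 250 µl of Opti-MEM with GlutaMAX and add 20 µg of plasmid.
5. In a 4 mm cuvette, apply two 10 ms square pulses at 250 V, 10 seconds apart, and return the cells to growth medium.

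Outcomes vary from lab to lab, so build a comparison into your first run.

6. Divide a single treated culture into three samples with the same number of live cells, and use the same DNA preparation throughout. Leave one unpulsed, pulse one at 250 V, and pulse one at 300 V.
7. A day later, divide each pulsed sample's live count by the unpulsed count to estimate survival.
8. Multiply each live count by the fraction of live cells expressing your transfection marker. This is the number you have available for selection.

If that number is higher at 250 V, do your knock-in there. Otherwise, stay with 300 V.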